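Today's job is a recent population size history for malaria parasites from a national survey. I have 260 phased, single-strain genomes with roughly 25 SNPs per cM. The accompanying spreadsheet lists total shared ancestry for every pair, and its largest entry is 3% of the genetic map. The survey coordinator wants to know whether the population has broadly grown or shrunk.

Do I need to prune anything? IBDNe can dip spuriously near 20 generations when immediate relatives contribute segments younger than 1.5 generations. Findings on that vary among labs, so it is worth checking each dataset for such pairs. Siblings often share a quarter to half of their genomes, and our maximum is 3%, so we have none to remove. I'll keep all 260 genomes, call segments with hmmIBD at the usual 2 cM minimum, run IBDNe, and give the coordinator the overall direction with its confidence intervals.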